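How far can a measurement on a concentrated sample be trusted at lower concentrations? In one binding assay, detergent-like molecules displace a dye from bacterial surface lipids, making it fluoresce. The fluorescence rises with dose and can then decline, probably as the dye becomes quenched in mixed aggregates. A strong binder thus appears weak.

In nuclear magnetic resonance, aggregation makes a protein tumble slowly, erasing the peaks of its folded core and leaving those of its floppy segments. The analyst may discard good protein. In each technique, self-association can make a signal small although the property sought is present.

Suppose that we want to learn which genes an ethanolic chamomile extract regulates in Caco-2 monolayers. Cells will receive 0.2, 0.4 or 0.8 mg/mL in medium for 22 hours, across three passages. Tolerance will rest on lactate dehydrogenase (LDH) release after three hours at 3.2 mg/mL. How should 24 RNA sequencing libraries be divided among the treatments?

The tolerance test is our concentrated sample, and low LDH could be our faded dye or missing peaks. If so, every treated library might come from injured cells, and an injury response would be reported as specific gene regulation.

Allocation must therefore wait. Ethanolic extracts can give bell-shaped LDH curves, with damage several times below a reassuring dose, probably because the damaging constituents precipitate at high concentration. Time matters too, which neither comparison would predict: overnight exposure can lower the damaging threshold about fourfold.

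Measure LDH at 22 hours over six twofold steps from 0.8 to 0.025 mg/mL, holding ethanol constant. Check each mixture for precipitation by its absorbance before and after a low-speed spin. Reading upward, stop at the first dose above 10% release. If that were 0.2 mg/mL, assign six libraries each to vehicle, 0.025, 0.05 and 0.1 mg/mL, regardless of any apparent recovery higher up.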